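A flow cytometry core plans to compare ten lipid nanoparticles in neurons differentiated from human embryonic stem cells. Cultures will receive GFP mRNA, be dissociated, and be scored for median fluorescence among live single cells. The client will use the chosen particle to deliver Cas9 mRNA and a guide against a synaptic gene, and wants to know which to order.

Fluorescence intensity measures reporter expression per cell, and in neurons like these it can order particles differently from editing.

**1. Can the core safely send the client only its three highest medians?**

No. A particle can be severalfold brighter than a rival yet less than half as effective at editing, so the best choice could be among the other seven. A cytometer measures GFP precisely, but it is still measuring GFP. Use this run to verify delivery and spot toxicity.

**2. What comparison would answer the client's question?**

Package Cas9 mRNA and the same chemically modified guide in both high and low scorers. Use equal masses of the two RNAs, totalling 125 ng per 20,000 cells in 100 µL, in triplicate wells. At two weeks, note survival and sequence the target for every candidate.

**3. Suppose the sixth brightest edits best, with good survival. Must the mismatch be explained first?**

No. The cause of such reversals is unresolved, and the choice doesn't depend on it. If that particle wins again when freshly prepared and tested on new cells, order it.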